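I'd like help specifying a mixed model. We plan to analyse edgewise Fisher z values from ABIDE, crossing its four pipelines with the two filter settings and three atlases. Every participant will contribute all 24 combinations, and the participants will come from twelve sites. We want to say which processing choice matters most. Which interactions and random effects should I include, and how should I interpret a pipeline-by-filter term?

Scanner differences would worry most readers, but each participant appears in every condition, so site isn't confounded with your processing factors.

The more delicate matter is that your factor levels are copied from another group's labels. A model accepts those levels as true. If two of them contain the same data in one arm, it averages a zero into the main effect, and reports that arm's failure to respond as an interaction.

Your design has such an arm. In ABIDE, NIAK's filtered and unfiltered series are identical, although CCS, C-PAC and DPARSF really were band-passed. The reason is unknown. You would underestimate the importance of filtering, and might write that NIAK's other steps protect it from the filter's influence.

So verify the levels before fitting. For every participant, pipeline and atlas, compute the maximum absolute difference between variants. Inspect spectra as well, with each site's repetition time, looking for strong attenuation above 0.1 Hz. Then create a real filtered level by applying one 0.01–0.1 Hz filter to all the unfiltered series, and record how much each pipeline gap changes.

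Fit pipeline, filter, atlas and their interactions, with random intercepts for site and subject within site. As edges differ between atlases, use shared network summaries for the atlas comparison. If you also model the files as released, refit without NIAK, which should strengthen the filter effect and remove the spurious part of the interaction. Interpret only the interaction that remains with matched filtering.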